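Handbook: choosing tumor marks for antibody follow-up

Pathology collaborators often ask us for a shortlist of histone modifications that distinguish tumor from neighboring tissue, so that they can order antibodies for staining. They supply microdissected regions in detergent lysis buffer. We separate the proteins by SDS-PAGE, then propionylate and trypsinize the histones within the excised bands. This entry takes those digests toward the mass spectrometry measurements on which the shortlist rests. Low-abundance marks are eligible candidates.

1. Extract without formic acid, which hinders labeling, and prepare 10 µl of peptides buffered at pH 8.5.
2. In the hood, add 3 µl of fresh 5% (v/v) phenyl isocyanate in acetonitrile. The 1%, one-hour solution recipe under-labels gel extracts, so rare candidates could miss the shortlist.
3. Incubate for 90 minutes at 37 °C. Keep both increases, because extra time alone may not suffice.
4. Before ranking marks, look for unlabeled peptides by searching with the label as variable, since these conditions rest on one laboratory's work.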